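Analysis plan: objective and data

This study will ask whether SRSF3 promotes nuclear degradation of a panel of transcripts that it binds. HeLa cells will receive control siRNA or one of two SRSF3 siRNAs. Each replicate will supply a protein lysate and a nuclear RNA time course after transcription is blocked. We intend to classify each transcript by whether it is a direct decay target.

The natural first analysis would call a transcript direct if both siRNAs lengthen its half-life. We will not use that rule, because SRSF3 knockdown in HeLa also depletes the exosome adaptor NEXT, which could stabilize bound transcripts indirectly.

Classification will depend first on immunoblots of the NEXT proteins RBM7, ZCCHC8 and MTR4, alongside SRSF3 and tubulin, with equal loading and diluted control lysate. We will also quantify the NEXT substrate proEXT1 by nuclear RT-qPCR, normalized to GAPDH and control siRNA. An added RRP40 knockdown will be the positive control.

Half-lives will be interpreted conventionally only if proEXT1 rises in that control and SRSF3 depletion changes neither proEXT1 nor any subunit. In all other cases, including missing measurements, stabilized transcripts will be listed with both mechanisms open.

Our first attempt to resolve these will compare decay of wild-type and binding-site mutant transcripts in undepleted cells, sampling nucleus and cytoplasm to detect altered export. A transcript will enter the direct class only with support from a test that preserves NEXT.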